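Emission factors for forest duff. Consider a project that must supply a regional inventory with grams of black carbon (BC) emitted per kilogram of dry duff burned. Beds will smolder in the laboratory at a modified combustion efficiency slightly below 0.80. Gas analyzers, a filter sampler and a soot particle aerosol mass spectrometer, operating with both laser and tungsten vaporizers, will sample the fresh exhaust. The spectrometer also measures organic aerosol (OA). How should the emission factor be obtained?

An emission factor inherits any error in the BC concentration, and here the choice of ions matters most. In smoldering duff smoke, clusters from C₅⁺ upward carry around 90% of the apparent BC signal. The customary sum of all clusters is thus about ten times the small-cluster signal, and it overstates BC/OA relative to thermal-optical analysis. The laser is suspected of charring organics, but ordinary peak overlap remains possible.

1. Record the dry fuel mass consumed and the total exhaust volume. Collect filters over the same period as the spectra, sampling in proportion to exhaust flow.

2. Measure elemental carbon (EC) and organic carbon (OC) by NIOSH-870, correcting for adsorbed vapor. The reference BC/OA is EC/(1.8 × OC).

3. For one smoldering sample, compare high-resolution C₅⁺ and larger clusters per unit OA with the laser on and off. If they survive without the laser, try refitting, or try subtracting the laser-off signal scaled to laser-on OA. Resolved peaks that need the laser suggest charring or real refractory material.

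4. Calculate BC/OA using only C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48), the sum that restores agreement with filters in this smoke. Calculate it with all clusters too.

5. Adopt the restricted ratio if it alone matches the reference. Retain the customary one if it already matches, and take the filter ratio if neither does.

6. Calculate the emission factor as C × V/M. Here C is the mean BC concentration in g/m³, corrected for background and sampling dilution, V is exhaust volume in m³, and M is dry fuel consumed in kg.

The last step needs an absolute mass, and a correct ratio does not prove that C₁⁺–C₄⁺ delivers one. BC/OA is also so near zero that even filters separate smoldering burns poorly. Use filter EC for C in the inventory, give an upper limit where EC is undetectable, and mark any factor derived from C₁⁺–C₄⁺ as provisional.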